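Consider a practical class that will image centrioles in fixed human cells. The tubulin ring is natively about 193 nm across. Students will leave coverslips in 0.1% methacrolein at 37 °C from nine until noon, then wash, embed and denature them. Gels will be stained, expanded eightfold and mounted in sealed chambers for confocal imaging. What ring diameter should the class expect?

Gels often shrink by drying on the microscope, but the sealed chambers take care of that.

Less obvious is that one processing step fills a whole morning, as though its benefit could only level off. Many processes instead rise to a peak and decline, as the treatment starts to interfere with a later stage. In frog egg extract, for example, adding Cas9 nicking sites produces more broken DNA for repair experiments but can stop repair from finishing, probably because bound enzyme blocks it.

In the class protocol, the treatment is anchoring and the later stage is swelling. Simple multiplication predicts 193 × 8, or about 1,540 nm, but assumes that a tightly packed organelle opens as freely as the gel around it. After three hours in methacrolein it does not, probably owing to overfixation. The size of the shortfall has to be known from experience: expect roughly fivefold expansion, giving rings near 1,000 nm. Students dividing by eight would underestimate the native diameter by nearly 40%.

To obtain faithful rings, anchor for only 7–10 minutes. The margin is slim on both sides, since three minutes is insufficient and twenty already sacrifices about 15% of the diameter. Have students remove the solution at eight minutes and wash three times in PBS for five minutes each. After gelation, they should denature for 90 minutes at 85 °C in SDS buffer at pH 6.8. About 20 end-on rings should then average 1,500–1,600 nm.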